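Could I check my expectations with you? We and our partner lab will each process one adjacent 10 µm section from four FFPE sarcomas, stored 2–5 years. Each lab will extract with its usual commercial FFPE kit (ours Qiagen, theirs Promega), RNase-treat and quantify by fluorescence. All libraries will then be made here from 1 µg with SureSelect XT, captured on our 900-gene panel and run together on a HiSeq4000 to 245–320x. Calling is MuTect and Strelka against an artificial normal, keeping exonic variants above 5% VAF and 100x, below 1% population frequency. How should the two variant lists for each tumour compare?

Because library preparation, capture, sequencing and calling are shared, differences can arise mainly from extraction, the sections themselves and read sampling.

Formalin-associated cytosine deamination produces C>T and G>A artefacts, and kits differ in crosslink reversal and whether they remove uracil. To pass these filters, however, an artefact needs roughly 12–16 reads at typical depth. Damage is scattered across individual molecules, and 1 µg from blocks of this age should provide enough independent templates to keep nearly all of it below 5%. An unusually degraded block would reveal itself through high duplication and many private, low-frequency transitions.

Adjacent sections could contain different subclones, but at 10 µm apart they sample almost the same cell population, so this should matter little.

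Hard thresholds will cause some disagreement. At 280x, a true 6% variant has a sampling standard deviation of about 1.4 percentage points and can easily pass in only one extract. Sites near 100x behave similarly. Most listed variants should lie well above the VAF cutoff, since an artificial normal leaves rare germline variants alongside clonal somatic mutations.

The two lists should therefore agree closely for each tumour, with around 90% shared as a rough estimate, similar allele fractions and no substantial kit effect. Discordant calls should cluster near 5% VAF or 100x, and most real ones will be visible in the other sample's reads. Such agreement supports using either extraction workflow, although it does not establish which variants are somatic.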